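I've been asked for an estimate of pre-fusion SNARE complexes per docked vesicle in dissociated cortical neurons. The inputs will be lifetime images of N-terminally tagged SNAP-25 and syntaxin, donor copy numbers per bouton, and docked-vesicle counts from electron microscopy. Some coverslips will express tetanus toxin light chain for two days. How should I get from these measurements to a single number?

Everything scales with the bound fraction, so its baseline comes first. I'll calibrate on donor-only boutons. With VAMP2 cleaved, cortical shafts lose their FRET while boutons hold on to some 12–16% binding. Treating that as background would discard about as much signal as I'm trying to count.

In untreated cells with near-endogenous acceptor, I'll subtract the adjacent shaft's bound fraction from each bouton's. This removes the post-fusion contribution, provided it is the same in both places. The differences will be noisy but should average around 0.10–0.14.

Then labelled complexes per vesicle = mean difference × donor copies per bouton ÷ docked vesicles per bouton.

That counts only donor–acceptor pairs, so a total needs a correction for untagged proteins. It is also a ratio, and doesn't place each complex under a vesicle.

The tetanus remainder gets its own column, headed toxin-resistant FRET. It isn't a count of fusion-ready complexes, and nothing here establishes that it is binary. I'll build my estimate from the untreated bouton-minus-shaft values.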